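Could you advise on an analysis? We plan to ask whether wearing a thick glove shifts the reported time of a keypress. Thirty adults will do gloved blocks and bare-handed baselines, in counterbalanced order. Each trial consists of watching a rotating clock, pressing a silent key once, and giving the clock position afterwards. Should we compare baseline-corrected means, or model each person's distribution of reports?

You would be condensing many trials into one number, which can make a rare, large displacement pass for a slight, steady one. Clock tasks are open to this when a press produces a tone. People sometimes report the wrong event, moving each mean inward by roughly the error rate times the delay, and separating that from perceptual binding takes a mixture model.

That mistake needs a second event to report, however, and your trials contain only the press. Go with the means. Subtract each person's bare-handed mean error from their gloved mean error, and give the average difference with its confidence interval.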